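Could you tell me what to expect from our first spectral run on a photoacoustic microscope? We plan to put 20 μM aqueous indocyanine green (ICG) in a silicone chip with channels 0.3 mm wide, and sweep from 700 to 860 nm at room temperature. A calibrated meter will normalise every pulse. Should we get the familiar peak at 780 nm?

Most people would ask about laser output varying with wavelength, but your meter covers that. I would look at how much surface surrounds so few molecules. Individually trivial attractions add up over a large area, creating a bound population that you never meant to study. People who pull on single proteins meet this when a bead binds its target once and then falls silent, probably because a loosely adsorbed protein has come away.

Your channel wall could acquire such a population of dye, and you might read its altered spectrum as a microscope fault. In narrow PTFE tubes, aqueous ICG adsorbs and apparently aggregates, producing a ring, more evenly matched bands and a peak about 20 nm to the red. For silicone I can only suspect an effect, and can't give its size.

So don't count on 780 nm until you have checked the walls. Fill identical channels with water and with copper and nickel sulfate matched to the dye's peak absorbance. In cross-section, a bright dye outline beside filled sulfate channels would indicate adsorption. Average whole channels, subtract background and calibrate on copper. If nickel then matches its cuvette spectrum and ICG doesn't, investigate the dye and chip, and leave the wavelength axis alone.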